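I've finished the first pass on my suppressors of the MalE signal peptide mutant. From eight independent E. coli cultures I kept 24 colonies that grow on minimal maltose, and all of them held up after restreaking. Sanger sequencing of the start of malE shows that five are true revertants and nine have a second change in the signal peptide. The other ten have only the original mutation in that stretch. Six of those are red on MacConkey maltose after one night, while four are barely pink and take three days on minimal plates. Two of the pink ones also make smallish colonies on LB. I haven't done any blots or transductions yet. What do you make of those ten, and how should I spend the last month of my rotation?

The six red ones are probably prlA (secY) suppressors. The pink four could be weaker alleles of secY, secA (prlD) or secE (prlG), or malE changes that slow folding or raise expression. Small colonies on LB hint at impaired Sec function.

In week one, freeze everything and sequence secY and all of malE, including its promoter. Identical mutations from one culture count once. Send unexplained isolates, especially the small ones, for genome sequencing alongside the parent.

Spend weeks two and three moving three or four representatives into the parent by P1, using markers near aroE for secY, leu for secA or argE for secE. Cotransduction of Mal+ confirms the location.

Finish by blotting for precursor and mature MalE in maltose-induced glycerol cultures, with parent and revertant controls.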